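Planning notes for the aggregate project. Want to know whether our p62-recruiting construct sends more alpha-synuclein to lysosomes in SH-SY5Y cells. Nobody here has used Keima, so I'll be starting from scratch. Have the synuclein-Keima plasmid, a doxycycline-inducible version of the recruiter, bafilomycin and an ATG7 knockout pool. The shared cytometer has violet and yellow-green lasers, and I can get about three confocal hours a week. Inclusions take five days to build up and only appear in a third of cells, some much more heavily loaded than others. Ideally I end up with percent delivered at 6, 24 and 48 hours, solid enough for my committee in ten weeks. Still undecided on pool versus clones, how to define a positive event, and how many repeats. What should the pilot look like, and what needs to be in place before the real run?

I'll pilot by flow on a stable pool sorted for moderate Keima expression, using clones only if induction is patchy. After five days of inclusion formation, I'll compare with and without doxycycline (starting at 0.5 µg/mL) at 6, 24 and 48 hours, staggering induction for one harvest. Cells must be live, since fixation erases the pH signal.

I'll collect 20,000 viable singlets, exciting at 405 and 561 nm and reading both near 610 nm. Positive means a 561/405 ratio above the 99th percentile of bafilomycin-treated cells (100 nM, final four to six hours). That gives percent of cells responding, not percent of synuclein delivered, so I'll also report median ratios within matched expression bins. Confocal hours go on checking whether inclusion-bearing cells respond.

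Before the real run, I need confirmed filters, a blot-validated ATG7 pool carrying both constructs, and evidence that the recruiter is expressed by six hours. Controls are untransduced cells, doxycycline without recruiter, Torin 1 (250 nM) as a positive, and ideally a recruiter that can't bind p62.

Weeks one to four cover lines and validation, five the pilot, and six to nine four overlapping independent repeats, leaving ten for analysis. My primary comparison will be induced versus uninduced at 24 hours, paired by experiment.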